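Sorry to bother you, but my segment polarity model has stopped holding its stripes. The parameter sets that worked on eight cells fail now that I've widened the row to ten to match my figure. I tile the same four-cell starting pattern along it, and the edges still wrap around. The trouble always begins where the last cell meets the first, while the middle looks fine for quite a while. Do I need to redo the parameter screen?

No, you shouldn't need a new screen. A four-cell pattern doesn't fit on a ten-cell ring. Your row reads 1234123412, so at the join a position 2 cell meets a position 1 cell where it should meet position 3. Those cells get the wrong Wingless and Hedgehog signals, and the error spreads inward, which is why the middle holds for a while.

Here is what I'd do:

1. Run a few of your successful parameter sets on twelve cells. With exact tiling and wrapped edges, they should reproduce the eight-cell time courses to within solver tolerance.
2. If that works, simulate twelve and display ten, noting the cropping in the legend. Redrawing the figure with twelve is just as good.
3. If twelve also fails at the join, look for a hard-coded eight in the neighbour indexing or membrane exchange terms. Printing each cell's neighbours should expose it quickly.

If you need to represent a tissue that really is ten cells wide, drop the wrapping and add boundary cells clamped to the states that would continue the pattern. Closed edges are another option, but they can deprive the end cells of signals they need.

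It's worth adding a check that stops any wrapped run whose width isn't a multiple of four.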